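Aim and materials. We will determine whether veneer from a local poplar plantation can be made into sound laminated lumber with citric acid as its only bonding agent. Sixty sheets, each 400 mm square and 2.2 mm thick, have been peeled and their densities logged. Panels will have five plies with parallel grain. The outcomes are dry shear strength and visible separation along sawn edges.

Primary construction. Every bond line will join a sprayed surface to an unsprayed one. The sprayed surface will receive 21.4 g of 50% solution, calculated as 134 g/m² × 0.16 m². We will not judge the timber by conventionally double-coated panels, since that arrangement can delaminate severely and make suitable poplar look unusable.

Fixed conditions. Marked sheets will dry for six hours at 60 °C. Pressing at 180 °C will run through 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively.

Main analysis. Each primary panel's mean shear strength will be compared with the 1 N/mm² minimum. Specimens that fall apart during cutting will count as failures and prompt a check for stray spray or misoriented sheets.

Secondary analysis. The case against two coatings is qualitative and confounds position with amount. We will therefore randomise sheets to four primary panels, four with 10.7 g on both mating surfaces and four with 21.4 g on both. Weakness in both double-coated groups would implicate position, whereas weakness only at the doubled dose would implicate amount.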